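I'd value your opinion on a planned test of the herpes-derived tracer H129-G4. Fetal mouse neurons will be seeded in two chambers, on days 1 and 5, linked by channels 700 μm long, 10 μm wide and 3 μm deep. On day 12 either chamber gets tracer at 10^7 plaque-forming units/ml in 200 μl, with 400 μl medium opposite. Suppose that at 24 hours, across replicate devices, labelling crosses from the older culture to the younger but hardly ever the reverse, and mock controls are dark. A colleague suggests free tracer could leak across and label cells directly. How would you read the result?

I would read it as predominantly anterograde, neuron-to-neuron spread, with the older culture supplying most of the axons that cross.

Leakage is an unlikely explanation. The opposite chamber holds twice the volume, so with matching chambers the pressure drives medium towards the inoculum. A herpes virion would need roughly a day or more to diffuse 700 μm even in still fluid, and here it must travel upstream through narrow channels and then have time to express its label. Leakage should also work in both directions, since you inoculate each side in the same way. The almost absent reverse labelling shows that neither free tracer nor retrograde uptake contributes much within 24 hours.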